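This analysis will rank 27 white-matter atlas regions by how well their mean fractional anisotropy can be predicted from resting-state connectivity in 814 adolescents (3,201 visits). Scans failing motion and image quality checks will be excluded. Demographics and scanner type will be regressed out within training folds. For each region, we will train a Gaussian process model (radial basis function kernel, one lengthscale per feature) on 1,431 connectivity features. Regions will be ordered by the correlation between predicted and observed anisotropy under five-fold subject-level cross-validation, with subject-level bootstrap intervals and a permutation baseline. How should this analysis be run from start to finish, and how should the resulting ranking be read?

Gaussian process regression with separate lengthscales is best established on problems with modest numbers of inputs and smooth relationships. Here there are 1,431 correlated inputs and about 650 independent training subjects per fold. The lengthscales will be weakly determined, so optimisation could overfit or stall. Standardised inputs, a common starting lengthscale near the typical distance between observations, and shrinkage towards that value make this manageable. Remaining overfitting will tend to lower held-out accuracy.

The kernel might also suit some regions better than others. To overturn the ranking, regions would need very different kinds of dependence on connectivity. With weak, distributed associations, this kernel behaves much like a regularised linear model, and every region has the same inputs and subjects. Another reasonable algorithm would probably swap close neighbours while preserving the broad order.

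Finally, regions differ in measurement reliability. A reliability of 0.6 instead of 0.9 lowers the attainable correlation by about 18%. That matters for biological interpretation, although it is legitimately part of how predictable a measured value is.

The analysis can proceed as planned. After quality exclusions, assign all visits from each subject to one fold and use the same folds for every region. Estimate nuisance regressions, scaling and hyperparameters, including a noise term, on training data alone, then apply them to the held-out subjects. Correlate the out-of-fold predictions with observed residual anisotropy. Bootstrap whole subjects, using the same resamples across regions, to obtain intervals for correlations, differences and ranks. For the baseline, permute whole subjects within scanner and matching visit counts, refit, and correct for 27 tests.

The result should be read as an ordering of how well each region's measured anisotropy is predicted from connectivity beyond demographics and scanner. Well-separated tiers are meaningful, whereas unresolved neighbours are ties and regions at baseline cannot be ordered. The ranking does not by itself establish causation or strength of biological coupling.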